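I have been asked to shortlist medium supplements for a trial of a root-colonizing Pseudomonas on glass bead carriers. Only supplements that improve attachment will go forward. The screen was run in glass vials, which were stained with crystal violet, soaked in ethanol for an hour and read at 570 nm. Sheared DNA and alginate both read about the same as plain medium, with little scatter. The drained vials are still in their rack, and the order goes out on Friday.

I should elute those same vials with 10% acetic acid before dropping either supplement. The shortlist depends on how much dye was bound, and so far I only know how much came out in ethanol. A supplement that makes the layer denser or changes its matrix may also make it hold dye more tightly, so I could discard the very candidate we want. Low scatter is no protection, because every replicate would lose a similar share.

Every vial, controls included, gets the same volume of acid as it had of ethanol. After an hour I will read at 570 nm against the acid, repeating for all groups if color remains. Standards in each solvent will let me convert the fractions to dye masses and rank their sums. I also need uninoculated vials with and without each supplement as blanks.

I will call a supplement ineffective only if the confidence interval for its difference from plain medium excludes a useful gain. Since DNA and alginate can bind the stain themselves, any winner needs an independent cell count.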